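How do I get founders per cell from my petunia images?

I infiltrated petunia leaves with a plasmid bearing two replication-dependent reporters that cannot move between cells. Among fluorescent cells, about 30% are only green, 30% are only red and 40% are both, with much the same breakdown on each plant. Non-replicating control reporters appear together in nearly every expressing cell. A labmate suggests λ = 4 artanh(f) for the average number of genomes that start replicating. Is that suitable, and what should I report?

Yes, it suits your data. That formula goes wrong when one colour supplies more founders than the other, which is possible even when both travel on one plasmid. Doubles are then depleted and the estimate comes out too low. The sign would be unequal green-only and red-only classes. Yours are the same size, plant after plant, so go ahead.

1. For each plant, divide the number of double-positive cells by the number of all fluorescent cells to obtain f. Leave dark cells out of the denominator. Your overall value is 0.40.

2. Apply λ = 4 artanh(f), which you can also enter as 2 ln((1 + f)/(1 − f)). This gives about 1.7 founders per cell, with half contributed by each colour. Since your plants agree, one value for the condition is reasonable.

3. Work out the mean among fluorescent cells, λ/(1 − exp(−λ)), which is about 2.1. It is higher because λ also covers cells in which no genome got started.

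4. Build an interval by resampling whole plants with replacement, recalculating λ each time, and taking the middle 95% of the estimates. Cells from one plant share its conditions, so resampling individual cells would tend to exaggerate your precision.

5. Report both means with their intervals, and state that the green share is about 0.5. Include the three cell counts so that readers can see the basis for it.

Your non-replicating controls already support co-delivery. If you also want to argue that delivery is not what limits the number, vary the inoculum tenfold and compare your linked construct with separate plasmids, looking for a stable λ.

In the write-up, say that the calculation assumes independent, Poisson-distributed founders and no spread between cells. It covers only lineages that become detectable, and it is an average, so some cells will have more.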